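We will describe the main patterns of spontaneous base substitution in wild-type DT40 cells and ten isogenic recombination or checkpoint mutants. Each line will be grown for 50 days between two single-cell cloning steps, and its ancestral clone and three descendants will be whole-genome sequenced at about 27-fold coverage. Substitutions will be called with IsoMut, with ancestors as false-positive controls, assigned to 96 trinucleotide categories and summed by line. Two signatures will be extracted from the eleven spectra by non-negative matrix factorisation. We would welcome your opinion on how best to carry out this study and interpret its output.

Consider what one cell lineage experiences. It divides roughly 80 to 120 times, fixing substitutions that passaging and harvesting cannot erase. The second cloning makes these clonal, so a heterozygous change appears in about 13 of 27 reads, while later mutations are mostly too dilute to call. Brief handling stress contributes little beside 50 days of growth, provided cultures never become crowded.

Pooling could blur signatures if sister lineages experienced different mutational processes. However, they share a genotype and medium, so their differences should mostly be counting noise, which summing reduces. Distortion would require an aberrant clone to dominate its line, which you would see in the individual counts and spectra.

A repair-deficient cell may also divide more slowly. That changes the conversion to mutations per division, but should barely affect signature shapes.

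I would proceed as planned. Keep cultures growing exponentially, run IsoMut on all samples together, and set thresholds so that ancestors yield almost no unique calls. Check that two signatures reconstruct each spectrum well. Expect a background component shared across lines and a broad component elevated in recombination mutants, with checkpoint mutants probably nearer wild type. Report absolute contributions per genome, treating each signature as a pattern that may combine several mechanisms.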